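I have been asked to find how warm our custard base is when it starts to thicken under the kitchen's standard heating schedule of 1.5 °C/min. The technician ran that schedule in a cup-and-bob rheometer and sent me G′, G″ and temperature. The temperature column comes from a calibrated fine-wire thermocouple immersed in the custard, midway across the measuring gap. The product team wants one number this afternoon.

A rushed answer would put thickening too low if the sensor had trailed the custard, as one buried in a bob might. Evidence for that effect is mixed, and I would check a suspect fixture by slowing the ramp until the onset stopped shifting. Here, though, the thermocouple responds quickly and sits in the material being measured, so that delay is absent. Any delay in starch swelling belongs to the schedule they asked about. I will read where G′ leaves its baseline and report that temperature, uncorrected, as the thickening onset at 1.5 °C/min.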